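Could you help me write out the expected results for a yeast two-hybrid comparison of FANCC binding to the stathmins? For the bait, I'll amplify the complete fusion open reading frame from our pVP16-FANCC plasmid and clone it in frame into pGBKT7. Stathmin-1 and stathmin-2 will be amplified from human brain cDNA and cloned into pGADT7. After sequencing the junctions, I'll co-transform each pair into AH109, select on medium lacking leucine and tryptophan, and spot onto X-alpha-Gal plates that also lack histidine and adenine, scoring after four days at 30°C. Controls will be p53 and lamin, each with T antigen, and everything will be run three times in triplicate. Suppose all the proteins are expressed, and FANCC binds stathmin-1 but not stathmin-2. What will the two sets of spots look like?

A two-hybrid test works only if the bait cannot activate transcription by itself. pGBKT7 supplies the Gal4 DNA-binding domain, and the reporters should stay off until an interacting prey brings in an activation domain. The complete fusion reading frame in pVP16-FANCC, however, encodes the VP16 activation domain as well as FANCC. Your bait will therefore be Gal4 DNA-binding domain–VP16–FANCC. VP16 is a strong activator in yeast, so this protein will switch on HIS3, ADE2 and MEL1 in AH109 whichever prey is present.

Your planned controls will not reveal this. The p53 and T antigen pair will grow blue, and lamin with T antigen will not grow, because neither contains your bait. The junctions will be in frame, and the replicates will agree.

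To get the comparison you want, amplify only the FANCC coding sequence, and test the new bait with empty pGADT7, and each prey with empty pGBKT7. Provided those are negative, stathmin-1 should then give blue growth and stathmin-2 should give none.

With the construct as planned, both sets of spots will grow without histidine and adenine and turn blue by day four, looking essentially alike even though only stathmin-1 binds FANCC.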